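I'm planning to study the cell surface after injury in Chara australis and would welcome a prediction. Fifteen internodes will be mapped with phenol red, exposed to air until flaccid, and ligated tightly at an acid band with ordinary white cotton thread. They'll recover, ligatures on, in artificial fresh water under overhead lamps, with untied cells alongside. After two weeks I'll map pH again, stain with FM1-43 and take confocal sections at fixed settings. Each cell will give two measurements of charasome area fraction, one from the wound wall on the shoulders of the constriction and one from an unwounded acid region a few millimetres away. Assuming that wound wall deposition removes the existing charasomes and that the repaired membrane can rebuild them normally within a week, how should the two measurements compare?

Charasomes depend on light and regress in prolonged darkness, so a thread left on for two weeks raises the possibility of losing them through shading. To affect your comparison, though, it would have to keep the measured membrane substantially dark. White cotton is only a few tenths of a millimetre wide and scatters much of the light that hits it. Any real shade lies in the groove beneath it, whereas you are measuring the exposed shoulders, which receive the lamplight and share streaming cytoplasm with well-lit chloroplasts nearby. Shading is therefore unlikely to shift your result.

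On your assumptions, I would expect the two area fractions to be about the same. The wound wall should start with essentially no charasomes, but two weeks allows several days for healing plus the week needed for rebuilding. FM1-43 should show bright charasome patches at both sites, with a wound-to-unwounded ratio near one across the fifteen cells, although individual pairs will scatter. Your second pH map will confirm that each pair still compares acid surface with acid surface.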